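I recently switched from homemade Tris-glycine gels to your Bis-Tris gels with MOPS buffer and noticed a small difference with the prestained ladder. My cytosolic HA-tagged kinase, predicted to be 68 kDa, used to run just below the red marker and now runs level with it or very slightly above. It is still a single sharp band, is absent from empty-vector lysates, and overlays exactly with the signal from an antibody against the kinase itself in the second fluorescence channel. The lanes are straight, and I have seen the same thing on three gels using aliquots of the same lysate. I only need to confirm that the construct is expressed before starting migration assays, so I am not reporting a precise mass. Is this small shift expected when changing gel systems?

Yes, that shift is expected, and your construct is clearly expressed. Prestained markers carry dyes that affect their mobility differently depending on gel pH and running buffer, so their apparent masses change between Tris-glycine and Bis-Tris with MOPS. A difference of a few kilodaltons is enough to move your kinase from just below the red band to level with it or slightly above.

A single sharp band near the predicted size, absent from empty-vector lysate and recognised by both the HA and kinase antibodies, is all the confirmation you need. When you label the blot, use the ladder manufacturer's values for Bis-Tris with MOPS and note the gel system so that it makes sense beside your older images. You can go ahead with the migration assays.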